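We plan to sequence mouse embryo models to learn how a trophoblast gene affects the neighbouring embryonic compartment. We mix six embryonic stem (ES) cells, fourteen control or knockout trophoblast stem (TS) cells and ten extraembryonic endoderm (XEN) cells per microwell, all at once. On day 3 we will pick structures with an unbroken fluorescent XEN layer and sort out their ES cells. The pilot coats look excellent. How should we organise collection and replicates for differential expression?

Test a lower XEN dose and select for direct ES–TS contact before you sequence anything. XEN binds ES more strongly than TS does, so ten cells can enclose the ES cluster early and leave TS outside. Those structures would pass your coat criterion, and a real knockout effect could vanish because neither genotype touches ES. At about five, XEN leaves room for TS to attach and spreads over both later. Waiting is unlikely to rescue exclusion, since sorting largely ends within a day.

Keep ES and TS fixed and compare four, five, seven and ten XEN cells with both genotypes. Stain all three lineages on days 1 and 3, scoring ES–TS contact and whether XEN surrounds both compartments. The threshold is poorly defined and labs report mixed results, so use this pilot to check the effect in your lines.

Then use one dose for both genotypes, with live labels to pick correct structures. Seed generously, as only about one in seven may qualify even in controls. Collect at least three independent preparations, process genotypes together, and report each genotype's assembly rate alongside expression.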